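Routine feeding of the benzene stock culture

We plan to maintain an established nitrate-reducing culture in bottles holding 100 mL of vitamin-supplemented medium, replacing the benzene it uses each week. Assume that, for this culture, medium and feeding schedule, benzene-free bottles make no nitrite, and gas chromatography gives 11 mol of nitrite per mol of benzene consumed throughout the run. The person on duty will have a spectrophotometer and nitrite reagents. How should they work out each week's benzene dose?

Calculate the dose from the nitrite increase, using the measured factor of 11.

Such a conversion fails when nitrite forms independently of benzene use. This happens in one enrichment after heavy dilution into medium with vitamins, where about 0.5 mM accumulates before degradation begins and production slows afterward. Our stock makes no nitrite without benzene, and its yield holds over the whole run under the conditions we use, so the conversion applies directly.

1. Mix the bottle and take a small sample with a syringe flushed with oxygen-free gas. This gives a representative sample and keeps the culture anoxic.

2. Measure nitrite colorimetrically against standards made in medium. Dilute the sample into the linear range and correct for that dilution, since an off-scale reading would understate the dose.

3. Subtract the concentration recorded just after the previous feeding. Only the increase belongs to this week's consumption.

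4. Multiply the increase in mM by the liquid volume in mL to obtain µmol of nitrite. Working in amounts lets you calculate a dose for the whole bottle. For example, a rise of 0.66 mM in 100 mL represents 66 µmol.

5. Divide by 11 to obtain µmol of benzene consumed, which is 6 µmol in this example. Use this factor in preference to the theoretical 15, because the measured yield already reflects the material that this culture puts into cells.

6. Add that amount of benzene from the anoxic stock, working in the fume hood. Replenish nitrate or exchange medium on the usual schedule, so that the culture stays under the conditions to which the factor applies.

7. Log the dose, the liquid volume and the nitrite concentration after all additions. These provide the starting point for next week, when you should calculate the dose in the same way.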